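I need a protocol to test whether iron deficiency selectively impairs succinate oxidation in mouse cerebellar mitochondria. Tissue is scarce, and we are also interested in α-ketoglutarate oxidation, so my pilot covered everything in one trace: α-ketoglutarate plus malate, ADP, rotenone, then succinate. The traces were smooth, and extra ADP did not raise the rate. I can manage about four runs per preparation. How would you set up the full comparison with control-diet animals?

The most important change is to measure succinate respiration with glutamate present and move α-ketoglutarate to its own run. Rotenone does not erase the influence of earlier substrates, because aspartate aminotransferase still catalyses this reaction:

glutamate + oxaloacetate ⇌ α-ketoglutarate + aspartate

Your pilot mixture favours oxaloacetate, which inhibits succinate dehydrogenase. In brain mitochondria, you could lose something approaching half of the succinate rate, and a moderate diet effect could disappear with it. Smooth traces and saturating ADP would give you no warning.

1. Use spare material to confirm by titration that the rotenone and succinate doses below are sufficient.
2. Start the main run with 10 mM glutamate and 2 mM malate. Add 2 mM ADP and 10 mM pyruvate, and read the complex I-linked rate.
3. Add about 1.5 µM rotenone and then 10 mM succinate. This plateau is your primary outcome. Finish with atractyloside to obtain the non-phosphorylating rate.
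4. In the second run, substitute α-ketoglutarate for glutamate. Calculate suppression as 1 − (succinate rate with α-ketoglutarate / succinate rate with glutamate), and examine whether the diet effect depends on the background. The diets may differ in suppression, so no fixed multiplier can replace the main run.
5. In the third run, use glutamate again but add succinate before rotenone, to confirm the result.
6. Spend the fourth run on complex IV respiration.
7. Compare absolute rates as well as respiratory control ratios, which can stay steady when both rates fall.

A selective defect should lower the succinate rate, spare complex I-linked and complex IV rates, and raise the ratio of complex I-linked to complex II-linked respiration. Blaming the enzyme itself would take a direct assay.

The oxaloacetate explanation is likely but unproven, and the size of the suppression may differ in your protocol. Your paired runs will show how much it matters, whether or not a diet effect emerges.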